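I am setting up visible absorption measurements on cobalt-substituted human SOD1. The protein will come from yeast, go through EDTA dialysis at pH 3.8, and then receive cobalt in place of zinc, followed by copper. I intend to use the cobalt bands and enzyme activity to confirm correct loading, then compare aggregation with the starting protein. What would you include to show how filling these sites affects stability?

Include a thiol measurement, because correct spectra and activity cannot show that only the metals changed. With zinc and copper salts, this stripping and reloading cycle costs human SOD1 most of its free cysteine labeling. Cobalt may behave differently, so test it.

Take starting, stripped and cobalt-loaded protein at 0.5 mg/ml. React each with 3 mM fresh maleimide-PEG (5 kDa) for 3 hours at 37 °C in 50 mM MOPS, 0.1 M NaCl and 1% SDS at pH 7. Record the SDS-PAGE shifts next to metal occupancy.

Should the cobalt form resist conditions that aggregate the starting protein, dialyze it thoroughly against 0.1 M sodium acetate with 10 mM EDTA at pH 3.8. Confirm metal removal, relabel, and repeat those conditions with your first apo batch as the positive control.

Renewed aggregation supports protection by metals, although persistently low labeling would confine that claim to modified protein. If just the first apo batch aggregates, base your stability work on the starting protein and specify its metal content.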